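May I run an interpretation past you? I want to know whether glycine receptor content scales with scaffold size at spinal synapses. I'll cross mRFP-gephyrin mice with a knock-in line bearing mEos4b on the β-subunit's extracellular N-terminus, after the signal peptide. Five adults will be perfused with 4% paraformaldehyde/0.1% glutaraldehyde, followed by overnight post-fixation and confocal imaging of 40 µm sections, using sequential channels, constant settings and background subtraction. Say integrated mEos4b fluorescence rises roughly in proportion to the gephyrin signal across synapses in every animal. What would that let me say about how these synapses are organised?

You could say that glycine receptor content scales with the amount of gephyrin, so small and large synapses have roughly the same ratio of receptor to scaffold. That fits a synapse that is built up by adding both together, with similar occupancy of binding sites throughout.

The β-subunit is the one that binds gephyrin, and a knock-in reports it at endogenous levels, so integrated green signal is a good relative measure of synaptic receptors. Would the glutaraldehyde upset that? It can dim fluorescent proteins and add autofluorescence, but mEos4b was engineered to tolerate fixation, and 0.1% is mild. Losing a fixed fraction of the signal would change the slope while preserving proportionality. Autofluorescence would have to track gephyrin punctum by punctum to create your result, whereas it is largely diffuse and comes off with the background. Sequential acquisition also keeps bleed-through low.

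I'd report the slope and scatter for each of the five animals, and describe synapses with more scaffold as holding proportionally more receptors.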